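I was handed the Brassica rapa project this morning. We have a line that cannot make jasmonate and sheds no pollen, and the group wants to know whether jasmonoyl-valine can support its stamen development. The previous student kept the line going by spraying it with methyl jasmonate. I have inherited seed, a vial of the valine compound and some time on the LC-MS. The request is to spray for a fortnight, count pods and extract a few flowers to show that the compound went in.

What would I conclude if no pods formed? In jasmonate-deficient Arabidopsis, methyl jasmonate (MeJA) sprays work reliably, free jasmonic acid works poorly, and jasmonoyl-isoleucine (JA-Ile) essentially fails, although it is the active hormone. The likely explanation is that polar, nonvolatile conjugates miss the anthers while the buds are closed and responsive. That explanation is inferred from limited evidence, and I do not know whether it holds in Brassica. I need to see JA-Ile rescue our plants before a negative for JA-Val means anything.

The flower extracts cannot substitute for that. They mix anthers with sepals, petals and surface residue, so a flower can contain plenty of hormone and remain sterile.

I will work in this order.

1. I will spray at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, housing the MeJA plants separately. These Arabidopsis doses are my starting points. If MeJA fails, I will troubleshoot the setup.
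2. If only MeJA works, I will try placing JA-Ile inside young buds, although that route is unproven. I would not count on dipping or a stronger solution. My fallback is COI1–JAZ binding with several JAZ proteins, which addresses receptor activity only.
3. Once JA-Ile rescues repeatedly, I will apply JA-Val identically beside all three controls.
4. I will record responding plants and seeded pods per plant, discounting stray pods that do not recur.

If both conjugates fail, I will write "inconclusive." If only JA-Val fails, it is either less active or less well delivered. If it rescues, the plant might have cleaved it and made JA-Ile. I could pursue that in Arabidopsis aos gh3.10 jar1, confirming by LC-MS that JA-Ile stays at the background set by extraction blanks and untreated aos. Even rescue there could come from another metabolite.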